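Does soaking a sample mean that all of it has been treated? Curli, a bacterial fibre, must be broken up with formic acid to give its band on an immunoblot. One treatment usually serves for cultures, but positive gut tissue can look negative, possibly because debris shields the fibres. Sheltered material is easily scored as missing.

**Exercise.**

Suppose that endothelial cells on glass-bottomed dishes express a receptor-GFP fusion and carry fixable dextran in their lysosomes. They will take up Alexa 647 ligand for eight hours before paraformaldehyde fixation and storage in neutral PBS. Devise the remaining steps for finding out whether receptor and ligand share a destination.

**Solution.** Detection again depends on a solution getting past an obstacle, and will fail where it cannot. The fibres need acid, whereas GFP needs neutral buffer, and its shelter is the lysosomal membrane. Since the ligand's dye shines regardless, the two molecules may falsely appear to part company.

Neither fixation nor neutral storage ensures that lysosomal GFP is visible. Persisting acidity is a plausible, unproven reason. Because this obstacle is lipid, use detergent instead of repeated soaking: 0.25 mg/mL saponin in neutral PBS, for 20 minutes at room temperature. Image dextran-positive compartments identically in treated and untreated dishes. Newly visible GFP means that the tag arrived. If none appears, try anti-receptor staining and lysosomal protease inhibitors before proposing recycling or destruction.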